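In HL-60 leukaemia cells, the supposedly inactive compound PIR3.5 can kill more cells than IPA-3, the kinase inhibitor for which it is the control. Nobody knows why. Subtract that "background", and a lethal inhibitor appears protective. Any comparator with enough activity of its own can turn a result upside down.

**Worked case**

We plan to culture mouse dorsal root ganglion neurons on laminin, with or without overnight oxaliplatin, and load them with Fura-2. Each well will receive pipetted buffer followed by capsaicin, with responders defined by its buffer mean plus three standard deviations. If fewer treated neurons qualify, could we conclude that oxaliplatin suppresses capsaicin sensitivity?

That conclusion relies on a mock stimulus being inert, since anything it evokes raises the standard that the real stimulus must meet. Buffer occupies the position of PIR3.5. Human stem-cell-derived nociceptors can respond to its mechanical force after oxaliplatin, and if mouse neurons do likewise, inflated cutoffs could make sensitization look like suppression. For mouse cells this is a suspicion. Plot buffer responses by treatment, where it should appear as a tail of large signals in treated wells.

A toxic control compound must be set aside, but buffer remains useful for tracking local noise. Retain each well's mean plus three standard deviations, and cap it at one boundary, fixed beforehand above pooled untreated buffer noise and below clear agonist responses. Provided those are well separated, recount capsaicin responders this way, and separately count cells whose buffer response exceeds the boundary.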